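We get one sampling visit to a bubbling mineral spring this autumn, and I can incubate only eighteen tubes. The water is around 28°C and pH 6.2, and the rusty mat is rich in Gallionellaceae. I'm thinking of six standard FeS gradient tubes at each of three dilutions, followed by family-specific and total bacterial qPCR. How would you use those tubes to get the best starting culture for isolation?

I'd make all eighteen as liquid tubes with an FeS-free shelf. Standard semisolid tubes will leave over nine tenths of your bacterial copies belonging to other organisms. With a shelf and a high dilution, Gallionellaceae are a large majority.

Reproduce the spring's Na, K, Mg, Ca, inorganic carbon and pH, including 0.19 mM ammonium and 0.29 mM phosphate. Solidify 1–2 mL with 0.5% agarose in each 10 mL screw-cap tube. Autoclave equal parts FeS suspension and medium with 1.3% agarose, then set 0.5–0.8 mL at a 45° tilt, leaving part of the base uncovered. That patch is your shelf. Add 4.0 mL of liquid medium and cap under air.

Give six tubes each 100 µL of the 10^-4 dilution, and do likewise for 10^-5 and 10^-6. After 14 days at 28°C, assay the shelf deposits. The 10^-4 tubes should still hold mostly other bacteria.

Put your best culture through three or four rounds of dilution to 10^-7. The dominant field lineage can be lost, so check both purity and identity before stocking anything.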